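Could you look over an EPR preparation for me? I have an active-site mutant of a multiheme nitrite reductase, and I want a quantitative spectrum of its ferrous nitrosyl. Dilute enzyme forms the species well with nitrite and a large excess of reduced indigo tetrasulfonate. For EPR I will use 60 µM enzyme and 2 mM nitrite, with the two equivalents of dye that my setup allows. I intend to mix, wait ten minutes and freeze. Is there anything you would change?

Your dye falls from a large excess to two equivalents. In the cuvette, spare reductant rebuilds any nitrosyl that loses NO. In the tube, that cycle drains the dye, so a leaky site may end up only a third to half occupied. The most useful change is to supply excess free NO after reduction, which drives dissociation backward.

You also need to wait longer. Mutants can take over an hour, probably because slow departure of the proximal ligand pulls an unfavorable reduction forward. The completed fraction is 1 − 2^(−t/t½), so with a 30-minute half-life, ten minutes gives a fifth.

1. Dissolve the NO donor diethylamine NONOate (DEANO) at 20 mM in anaerobic dilute NaOH, at pH 11 or higher. Neutralization starts NO release.
2. Mix 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced dye in anaerobic 50 mM HEPES, pH 7.
3. After 30 minutes, freeze a portion as a reference.
4. Give the remainder about 30 equivalents of DEANO, roughly 1.8 mM, and record the dilution.
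5. Keep it capped for 60 more minutes, then freeze it anaerobically.
6. Record nonsaturating spectra near 100 K, where the other hemes relax too quickly to contribute. Double-integrate against Cu-EDTA, aiming for about one spin per active site.

The donor should strengthen the reference signal while barely changing its shape. A sharp triplet at g = 2.01 and a broad feature near 2.07 identify five-coordinate nitrosyl. Simulate any six-coordinate component too, since the proportions may shift.

These conditions have been tried on few proteins, so first rehearse the ratios with 10 µM enzyme in a capped 1 mm cuvette, and adopt the time at which the heme spectrum levels off after donor addition. Bear in mind that the mainly five-coordinate product may lie off the catalytic cycle.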